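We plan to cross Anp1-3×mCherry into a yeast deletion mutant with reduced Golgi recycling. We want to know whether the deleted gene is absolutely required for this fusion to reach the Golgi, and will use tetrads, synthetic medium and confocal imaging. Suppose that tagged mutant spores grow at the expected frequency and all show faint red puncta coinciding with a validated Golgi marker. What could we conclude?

A large tag in a compromised pathway does invite caution, because attachments can hinder their carriers. Tagging the A2A adenosine receptor's tail blunts signalling, probably by getting in a partner's way.

In ecm9Δ, Anp1 fusions can be unobtainable, probably through combined defects, and Anp1 is depleted from the Golgi. Counting cisternae there calls for another marker, such as Yol107w.

Your fusion may well be weakened and depleted too. However, you are asking only whether any arrives. Those effects could cost you the strain or hide the signal, but neither could put a fusion in the Golgi if it were unable to get there. Keep Anp1 and run the cross as planned. That result would show that the gene is not absolutely required for the fusion's arrival.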